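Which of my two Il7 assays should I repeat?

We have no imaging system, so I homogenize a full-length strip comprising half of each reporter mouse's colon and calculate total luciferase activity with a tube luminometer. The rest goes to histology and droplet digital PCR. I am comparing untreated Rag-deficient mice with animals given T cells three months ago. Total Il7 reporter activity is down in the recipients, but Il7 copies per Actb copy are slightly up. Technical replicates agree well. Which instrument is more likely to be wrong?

Both may be right. Your luminometer total, like a whole-organ image, scales with the number of producers times the activity of each. Your digital PCR ratio behaves like normalized qPCR:

Il7/Actb ≈ producer fraction × Il7 transcripts per producer ÷ mean Actb transcripts per cell.

Colonic epithelium contributes much of both transcripts, so losing some of it cuts total luciferase while changing the ratio little. Such a loss is expected here, because T cells use up the spare IL-7 that kept the epithelium hyperplastic. Reduced IL-7 receptor signaling also appears to derepress Il7, nudging the ratio upward.

Before repeating anything, work through these steps.

1. Use your sections to quantify producers per crypt, crypt height and Ki67 labeling. Look for a decline after transfer.

2. Divide the fold change in total luciferase by the fold change in producer number, using the same animals. A value above one agrees with your PCR. This is the most useful check you can make.

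3. Repeat the transfer in Rag-deficient hosts that also lack the IL-7 receptor. Feedback predicts no overgrowth, a higher starting ratio and no response to T cells, with your present recipients approaching that ratio.

4. Try donor T cells without the receptor, verifying that they persist. If consumption matters, the crypts should stay enlarged.

5. Examine Rag-deficient mice bearing only naive T cells against an irrelevant antigen. Resemblance to reconstituted mice argues against an inflammatory cause.

Not every lab sees this pattern, and the supporting reporter data are limited, so let your own measurements settle whether it applies and how strongly. The reasoning may break down if colitis brings in much leukocyte RNA, or if a rare producer population is preferentially lost. Small intestine has less hyperplasia to reverse, as do germ-free and antibiotic-treated mice.

Finally, the feedback is an inference from genetics and bulk RNA. Demonstrating faster transcription requires sorting producers and measuring nascent transcripts, and available IL-7 protein is beyond the reach of both your assays.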